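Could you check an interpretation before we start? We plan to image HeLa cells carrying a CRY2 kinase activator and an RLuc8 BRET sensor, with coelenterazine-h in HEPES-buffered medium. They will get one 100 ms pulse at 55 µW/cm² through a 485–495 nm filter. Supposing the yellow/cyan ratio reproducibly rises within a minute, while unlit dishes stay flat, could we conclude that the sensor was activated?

You are applying a treatment to cells that also generate your signal, so it is fair to ask whether it could alter the signal directly. For that to happen, the reporting reaction must be sensitive to the treatment as you deliver it. With RLuc8 and coelenterazine-h, the known trouble comes from seconds of light near 440 nm, which lower cyan emission and produce a spurious ratio increase lasting up to about two minutes.

Your filter excludes that region. In HeLa cells, 490 nm light leaves this reporter undisturbed even at doses well above yours, while a pulse like yours is enough to activate CRY2. So yes, read the rise as sensor activation. Keep the earliest frames, normalise each cell to its baseline, and report the time course as usual.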